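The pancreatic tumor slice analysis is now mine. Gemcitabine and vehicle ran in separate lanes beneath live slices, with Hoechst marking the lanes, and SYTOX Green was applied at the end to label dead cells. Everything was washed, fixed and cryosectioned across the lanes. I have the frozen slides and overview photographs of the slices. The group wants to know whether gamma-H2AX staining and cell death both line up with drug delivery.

Both dyes can keep their live-tissue pattern through fixation and sectioning, yet spread to all nuclei when a section is wetted. Going straight into blocking solution could therefore erase my lanes and make cells that were alive look dead. Leaving out DAPI would prevent neither problem.

My first images must be of dry tissue. I'll bring the slides out of the freezer sealed with desiccant, let them warm, and air-dry them in a dark drawer. Then I'll record Hoechst, SYTOX and the outline across each unmounted section. I want to see the labeled underside and bands matching the device and overview photographs before I open any buffer.

Next I'll stain for gamma-H2AX and register the result by section margins and duct openings, ignoring the response. Lane centers and the death pattern will both come from the dry images. For drug and vehicle, I'll calculate stained area over tissue area in strips of the same width and depth, much wider than any registration error.

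The spreading is a qualitative observation of unknown speed, so I'll use one extra section for a comparison before and after wetting.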